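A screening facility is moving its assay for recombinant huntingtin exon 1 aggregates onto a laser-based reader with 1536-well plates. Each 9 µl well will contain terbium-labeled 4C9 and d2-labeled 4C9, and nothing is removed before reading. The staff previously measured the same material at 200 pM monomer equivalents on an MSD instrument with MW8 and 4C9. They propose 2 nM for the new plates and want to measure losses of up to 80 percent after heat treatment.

**Question 1. Will a tenfold increase in concentration be enough?**

It probably will not. Format matters far more than antibody pair. Washed electrochemiluminescence detects picomolar aggregate, whereas TR-FRET needs tens of nanomolar, roughly 20 nM with 4C9/4C9, and spans about two log units. A plausible reason is that FRET requires two closely bound antibodies and is read against unbound label. At 2 nM, heated and unheated samples should both look blank.

**Question 2. What should go into each well?**

Start near 500 nM final, so that an 80 percent loss leaves 100 nM, several times the limit. Preserve antibody concentrations by multiplying the amounts for a 6 µl well by 1.5.

**Question 3. How should the staff confirm this choice?**

The limit rests on sparse evidence and may differ on their reader. They should titrate twofold from a few micromolar to below 20 nM, find the concentration giving the blank mean plus three standard deviations, and work high in the proportional region. They also need uncleaved fusion and cleaved Q16 controls, because 4C9/4C9 responds to those too.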